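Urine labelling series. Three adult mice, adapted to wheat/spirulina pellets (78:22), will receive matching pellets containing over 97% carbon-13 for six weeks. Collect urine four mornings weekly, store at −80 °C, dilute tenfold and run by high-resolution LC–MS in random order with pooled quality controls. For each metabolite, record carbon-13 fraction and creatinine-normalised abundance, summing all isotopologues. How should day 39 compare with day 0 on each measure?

Day 0 metabolites will carry natural-abundance carbon-13, about 1.1%. Those made directly from food or from rapidly replaced pools will label within days. Those drawing on slow pools, such as muscle creatine and collagen, will still contain appreciable old carbon at day 39.

Could the heavier isotope alter metabolism enough to shift abundances? Carbon-13 typically slows bond-breaking steps by a few percent at most, far less than deuterium can, and any resulting shifts should be well within the daily variation of urine from three mice. The animals are already adapted to the same diet composition. Summing isotopologues, including those of creatinine, recovers the signal that labelling spreads across different masses.

At day 39, the carbon-13 fraction should therefore be far higher, at roughly 90% or more for rapidly replaced metabolites and lower for creatinine and other products of slow pools. Creatinine-normalised total abundances should be about the same as at day 0, within ordinary biological and analytical scatter.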